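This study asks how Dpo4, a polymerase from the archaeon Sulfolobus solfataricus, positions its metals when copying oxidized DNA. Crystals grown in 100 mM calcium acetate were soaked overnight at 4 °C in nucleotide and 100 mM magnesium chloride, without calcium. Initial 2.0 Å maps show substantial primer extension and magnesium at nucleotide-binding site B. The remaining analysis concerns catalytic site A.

Growth in calcium acetate means that site A could still be mostly calcium. Magnesium at B may simply have arrived with fresh nucleotide, and extension built up all night, so neither identifies A's final occupant.

We will therefore refine calcium and magnesium together at A, starting from 0.7 and 0.3, with total occupancy at most one and B-factors resembling the surrounding oxygens. Those values are borrowed from another polymerase, and Dpo4 may exchange fully. We will accept a light ion if excess density and anomalous signal are absent while phosphorus peaks are visible.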